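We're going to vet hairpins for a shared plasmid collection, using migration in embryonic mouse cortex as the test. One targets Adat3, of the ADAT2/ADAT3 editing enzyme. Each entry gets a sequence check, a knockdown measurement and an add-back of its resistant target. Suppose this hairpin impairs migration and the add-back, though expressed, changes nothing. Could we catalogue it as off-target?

Your standard test treats every target as self-sufficient, but this one belongs to a complex. A dependent subunit can be plentiful on a blot and still do nothing, probably because it lacks enough partner to hold it in a soluble, working form.

ADAT2 is the partner that may be limiting here. ADAT3 alone doesn't repair the migration defect even when knockdown is specific, so your result couldn't distinguish good hairpins from bad, and you might withdraw a useful one.

List it as unresolved, because single-subunit failure doesn't prove an off-target effect. Repeat with resistant ADAT3 and ADAT2 together, even though Adat2 isn't targeted. Use matched promoters, titrate ADAT3, and include each subunit alone, empty vector and a non-targeting control. If only the pair restores positioning, record the hairpin as supported by rescue, and note that users will need both plasmids.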